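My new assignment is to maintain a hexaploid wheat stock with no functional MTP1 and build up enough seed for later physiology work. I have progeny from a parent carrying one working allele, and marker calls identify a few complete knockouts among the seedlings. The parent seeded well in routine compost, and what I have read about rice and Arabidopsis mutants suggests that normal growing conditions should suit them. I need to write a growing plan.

I cannot judge by the parent, because its one allele protected it, and the other species are poor guides. Wheat relies on its stem nodes to hold back spare zinc. With MTP1 gone, routine compost can overload the flowers and leave me no grain. Borrowing wild-type pollen would fail because the carpels are damaged too. Soil with half the zinc would restore height without restoring selfed seed.

So the important work comes now, while the plants are small. I will wash away all the compost, as an intact plug would keep supplying zinc, and move knockouts and wild-type siblings into equal volumes of sand and perlite. Three times a week until maturity, I will give a complete solution at pH 5.8 with only 0.005 µM ZnSO₄, about a hundredth of normal.

Just before flowering, I want anthers near 4 mm and pollen that stains black in iodine. If fertility looks poor, I will measure anther zinc before altering the feed. The rescue rests on a handful of plants in one background, so I will keep single-allele backups in compost.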